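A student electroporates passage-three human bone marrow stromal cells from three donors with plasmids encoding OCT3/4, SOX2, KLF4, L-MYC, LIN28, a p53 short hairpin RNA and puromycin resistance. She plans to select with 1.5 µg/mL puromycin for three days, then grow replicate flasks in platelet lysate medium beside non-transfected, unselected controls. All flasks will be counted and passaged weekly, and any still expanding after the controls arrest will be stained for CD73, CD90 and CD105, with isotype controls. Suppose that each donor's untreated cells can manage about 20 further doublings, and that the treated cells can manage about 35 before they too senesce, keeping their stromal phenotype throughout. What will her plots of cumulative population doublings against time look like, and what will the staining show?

I start with what the plot measures. Each week adds log2 of cells harvested over cells seeded, so it records net expansion, and death can hide division. Electroporation and puromycin will kill many treated cells. Could that conceal their extra lifespan? If roughly 1 to 10% survive and she counts from the number electroporated, about three to seven doublings go into replacing losses. Erasing a 15-doubling advantage would require survival near one in 30,000, which would be an essentially failed transfection. Counting from the viable cells after selection largely removes this offset.

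Could something else keep a flask growing after the controls stop? A contaminating immortal line could, but it would keep expanding, often with altered morphology or markers. Here the cells from all three donors remain stromal and eventually senesce, so I have no reason to invoke one. If the treatment did nothing, I would expect the treated curves to flatten at or below the controls, since selection alone is unlikely to add 15 doublings.

The antibodies respond to surface proteins that untreated and senescent stromal cells also carry. Positive staining therefore supports a retained phenotype, while the evidence for longer lifespan comes from the counts.

I expect each donor's control curve to rise, slow and plateau near 20 further doublings. The treated curve will lag or dip during selection, then climb past the control plateau and flatten weeks later near 35, or a few doublings lower if she counts from the original input. Treated flasks still expanding when the controls arrest will be positive for CD73, CD90 and CD105, well above the isotype controls. Provided she follows them to that second plateau, she will see an extended but finite lifespan with stromal markers retained.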